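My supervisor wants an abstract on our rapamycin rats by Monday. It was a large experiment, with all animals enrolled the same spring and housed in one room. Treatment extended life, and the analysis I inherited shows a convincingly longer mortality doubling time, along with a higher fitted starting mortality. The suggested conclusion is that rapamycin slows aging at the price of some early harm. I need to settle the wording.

Baseline and slope moved in opposite directions, within a single cohort. That makes me suspect compensation before biology: since log HR(t) = Δlog(a) + Δb·t, raising baseline a forces slope b down for a given benefit. Tight intervals don't reassure me, because they leave out differences between cohorts.

I'll write, "Rapamycin extended survival; how the benefit divides between baseline mortality and aging rate awaits replication." The hazard ratio goes first, with both parameters reported descriptively. Anything stronger must wait until independently enrolled rats, analyzed separately, show comparable shifts in the same directions.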